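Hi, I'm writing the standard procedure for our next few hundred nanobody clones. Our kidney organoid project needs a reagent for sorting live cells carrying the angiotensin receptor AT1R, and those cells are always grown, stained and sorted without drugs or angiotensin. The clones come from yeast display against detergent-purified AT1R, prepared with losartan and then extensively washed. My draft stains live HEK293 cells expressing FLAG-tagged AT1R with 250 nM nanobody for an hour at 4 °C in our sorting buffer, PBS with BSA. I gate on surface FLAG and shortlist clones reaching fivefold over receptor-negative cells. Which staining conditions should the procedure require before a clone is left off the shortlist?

The strongest objection to this draft is that the selection antigen and the screening antigen may differ. Washing does not prove that all the losartan left the purified receptor, so some clones could prefer the drug-bound state and stain untreated cells poorly. That would justify a losartan condition if the aim were to catalogue every binder. Here, the organoid cells never see drug or angiotensin, and a clone that needs either cannot do the job. Rescuing it would double the staining work while adding unusable reagents to the shortlist.

Detergent also exposes the cytoplasmic face of AT1R, so a good share of the clones may recognise surfaces hidden in intact cells. Permeabilisation would reveal them, but they cannot sort live cells. The same reasoning disposes of clones that recognise only the detergent-solubilised conformation. These are correct rejections.

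The concentration and temperature are defensible. An hour at 250 nM should give substantial occupancy for a nanobody with useful affinity, and one that needs much more is likely to wash off during a sort. Staining at 4 °C limits internalisation, while PBS with BSA is the buffer in which the reagent must eventually work. A warm incubation would add receptor trafficking without making the test more relevant.

Gating on surface FLAG prevents poorly expressing cells from diluting a real signal, and receptor-negative cells expose general stickiness. The FLAG antibody could hinder an occasional clone binding near the tag, but that possibility is too narrow to warrant a second stain for hundreds of clones. Fivefold is also a reasonable bar. Organoid cells will probably carry less receptor than these HEK293 cells, so a clone that barely registers here has poor prospects there.

Require only the condition already drafted: live cells, 250 nM nanobody, one hour at 4 °C in PBS with BSA, with no drug or angiotensin. Gate on surface FLAG and leave off clones below fivefold over receptor-negative cells. I am confident this is the right filter for your sorting reagent, and no additional staining condition is needed before rejection.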